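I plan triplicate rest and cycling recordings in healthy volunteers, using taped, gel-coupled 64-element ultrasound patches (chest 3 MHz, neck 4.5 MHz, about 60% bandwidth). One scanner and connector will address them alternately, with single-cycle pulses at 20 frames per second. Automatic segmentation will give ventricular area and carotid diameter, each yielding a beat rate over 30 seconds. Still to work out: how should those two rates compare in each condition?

The two rates should match, because each ventricular ejection in a healthy person produces one carotid pulse. Both should read roughly 60 to 80 beats per minute at rest and rise together during cycling, to perhaps 110 to 160 depending on workload. The carotid widens as ventricular area falls, after a short delay, but that changes only the phase of the waveform.

The main thing that could undo this is sampling through a shared scanner. If alternation halves the frame rate to 10 per second for each patch, the highest recoverable frequency is 5 Hz, or 300 beats per minute. Even 180 beats per minute is only 3 Hz, so the waveform will be coarse but its fundamental rate will not alias. If the patches are instead read in successive 30-second blocks, the heart rate could change between them. At rest or at a steady workload, that difference should be only a few beats per minute, so cycling recordings should begin once the rate has levelled off.

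Counting sets the remaining precision. One beat gained or lost at the edge of a 30-second window changes the result by 2 beats per minute, and movement during cycling may add a little scatter through imperfect segmentation.

The straightforward expectation holds. Ventricular and carotid rates should agree to within a few beats per minute in both conditions, with no systematic offset, and both will be clearly higher during cycling.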